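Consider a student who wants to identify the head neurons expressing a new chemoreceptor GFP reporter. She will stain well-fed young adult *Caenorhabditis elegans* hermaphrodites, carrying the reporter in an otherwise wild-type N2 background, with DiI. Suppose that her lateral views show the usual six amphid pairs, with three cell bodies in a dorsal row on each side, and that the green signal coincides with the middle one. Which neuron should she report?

The customary method reads the dorsal row from front to back as ASK, ADL and ASI, and its weakness is that the pattern can persist in another species without the names carrying over. In *Pristionchus pacificus*, for instance, a similar row is most likely ADF, ASK and ADL, with the ADL-like axon on the last cell. Names taken across species need support from independent anatomy.

This student, however, is working with adult *C. elegans* hermaphrodites in a wild-type background. These are the animals for which the dye pattern was established, and the identities of the filled cells are already tied to their axons and sensory endings. She is borrowing nothing from another species, so position and DiI uptake are sufficient.

She should orient the head as usual, find the dorsal row and read off ASK at the front, ADL in the middle and ASI at the back. No second dye or axon tracing is called for. The green signal occupies the middle cell, and she should report expression in ADL.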